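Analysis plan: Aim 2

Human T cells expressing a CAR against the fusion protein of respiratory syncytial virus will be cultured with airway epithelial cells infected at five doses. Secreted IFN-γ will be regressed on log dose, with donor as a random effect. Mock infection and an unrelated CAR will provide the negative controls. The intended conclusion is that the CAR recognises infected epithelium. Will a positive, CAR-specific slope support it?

The slope alone will be insufficient, because fusion protein is also on virions and both controls would remain negative with either trigger. Activation by particles alone is established in vitro for the mouse M11 CAR against murine cytomegalovirus, and will be checked for this construct.

We will therefore titrate purified virions onto specific-CAR, unrelated-CAR and non-transduced cells without epithelium. If only the specific CAR responds, the slope will be reported as a response to infected cells, free virus or both. Concluding that infected epithelium is recognised will require surface antigen staining together with specific lysis.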